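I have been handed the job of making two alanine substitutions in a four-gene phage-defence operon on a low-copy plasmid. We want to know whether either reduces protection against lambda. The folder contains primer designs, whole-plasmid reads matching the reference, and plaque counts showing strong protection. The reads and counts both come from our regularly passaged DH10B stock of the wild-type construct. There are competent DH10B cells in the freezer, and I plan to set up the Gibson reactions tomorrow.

A hasty result would blame my substitution for protection lost through damage elsewhere in the operon. That becomes likely when a cloning strain tolerates the active system poorly, so broken copies take over. I would then need to transform directly into a strain known to maintain it.

But our reads and plaque counts come from DH10B itself. This operon stays intact and active there, so I have no reason to change hosts. I will transform DH10B as planned, sequence whole plasmids from several colonies, and assay verified mutants beside the usual controls.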